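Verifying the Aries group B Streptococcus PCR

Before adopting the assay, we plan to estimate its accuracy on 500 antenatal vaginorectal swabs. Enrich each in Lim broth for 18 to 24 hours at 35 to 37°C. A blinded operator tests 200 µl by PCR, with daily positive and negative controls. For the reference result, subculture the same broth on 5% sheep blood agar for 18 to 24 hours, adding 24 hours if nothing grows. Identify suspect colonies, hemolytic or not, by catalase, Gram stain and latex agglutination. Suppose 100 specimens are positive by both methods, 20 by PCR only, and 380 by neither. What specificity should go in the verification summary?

My first calculation is 380 divided by 400, or 95%, but that assumes all 20 PCR-only specimens lack GBS. I need to see what each step does to the organism before accepting that.

The swab collects enterococci and other flora along with GBS. Lim broth's colistin and nalidixic acid suppress Gram-negative rods but spare enterococci, which can outgrow and inhibit GBS overnight. Dead or suppressed cells still carry DNA. The PCR then receives 200 µl, while a loop transfers roughly 1 to 10 µl. Blood agar feeds the competitors too, hiding sparse GBS, especially nonhemolytic colonies. Catalase, Gram stain and latex only identify colonies that someone picks. Even the extra day helps little, because it applies when nothing grows, and an overgrown plate would not qualify.

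Could that matter enough? Culture would only have to miss ten of 110 carriers, about 9%, to explain half the discrepancies. That is quite plausible with this method, and I suspect it explains most of them.

I also wonder about carryover from pipetting enriched broths, or cross-reaction. Either could produce some real false positives, but closed cassettes and clean daily negatives would make contamination on this scale less likely, and I have no particular reason to suspect the target.

I would write “negative percent agreement with enriched blood agar culture, 95.0% (380/400; 95% confidence interval about 92 to 97%)”, alongside positive agreement of 100% (100/100). I would not present 95% as the true specificity, which is probably higher. I would retain the broths and test the 20 discrepancies, plus some concordant specimens, by an independent PCR against another GBS target and by selective chromogenic culture. If 15 were confirmed, for example, specificity would be about 98.7% (380/385), reported separately from the original comparison. These counts alone cannot fix the true figure.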